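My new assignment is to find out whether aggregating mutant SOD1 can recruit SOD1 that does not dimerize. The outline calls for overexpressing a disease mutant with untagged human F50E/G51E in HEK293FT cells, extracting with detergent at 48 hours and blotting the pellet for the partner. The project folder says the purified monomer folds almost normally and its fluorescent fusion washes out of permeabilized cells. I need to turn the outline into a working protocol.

Neither piece of evidence in the folder involves untagged protein in a detergent extract. That matters because this monomer, overexpressed alone for 48 hours in these cells, becomes about as insoluble as A4V. I would find it in the pellet even if the mutant recruited nothing. Washout tests retention in inclusions, which is a different property.

First, and most importantly, I will fractionate the partner alone, with the tag status, cells, expression level, harvest time and detergent planned for the real experiment. Wild type and A4V will be my low and high standards. Each gets an aggregation index, which is pellet signal divided by supernatant signal.

Second, I will accept pelleting as the readout only if the partner's index is close to wild type. I can try less plasmid or other interface substitutions, but neither is a proven remedy. Any new variant needs its own baseline and a dimerization check.

Third, if the baseline remains high, I will compare indices with and without mutant at 24 and 48 hours. The background is not a constant to subtract. With G85R, both proteins can be less insoluble at the earlier time and still pellet at the later one. Such shifts show influence without proving shared aggregates.

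Fourth, I will test association using fluorescent fusions, treating cells with 0.1% saponin for 30 minutes before fixation and looking for partner retained in mutant inclusions. I will stay with the human monomer, since mouse monomer fusions make their own inclusions.

Fifth, I will swap tags and express each fusion alone. RFP-tagged monomer can join YFP-tagged inclusions while the reverse pairing shows little, and dimerizing TurboRFP drives even wild type into inclusions. If the answer depends on the tag, I will call it inconclusive.

Whatever I find will apply to transient overexpression and will leave physiological behavior open.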